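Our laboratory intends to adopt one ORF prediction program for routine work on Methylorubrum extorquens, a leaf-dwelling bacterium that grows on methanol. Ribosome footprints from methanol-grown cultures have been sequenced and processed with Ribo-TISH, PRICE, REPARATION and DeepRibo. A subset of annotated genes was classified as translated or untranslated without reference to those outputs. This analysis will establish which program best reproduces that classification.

**Primary criterion.** Recovery will require 70% reciprocal overlap between a gene's coding region and an individual prediction on the same strand. We fix this in advance because the matching rule can shift apparent sensitivity by around a factor of ten. Some programs developed for eukaryotes, including Ribo-TISH and PRICE, frequently output brief internal segments of bacterial genes. An any-overlap rule would accept these. So would stop codon matching, since an in-frame segment of any length terminates with its host gene.

**Procedure.**

1. We will convert labels and predictions to BED files of coding coordinates and run `bedtools intersect -u -s -f 0.7 -r -a positives.bed -b program.bed | wc -l`. This tallies each gene once and disallows calls that are much too short or too long. Sensitivity will be the tally divided by the number of translated genes.

2. We will recalculate with `-f 0.01` and `-f 0.9` and present the three results together. Agreement will be read as evidence of approximately correct lengths.

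3. For any program whose sensitivity declines sharply, we will review genes matched only at 1% in a genome browser, distinguishing internal segments from calls on adjacent genes.

4. To assess reading frame, a secondary score will require the prediction that satisfies the overlap criterion to have the gene's stop codon as well.

5. We will process untranslated genes identically, taking the proportion without a match as specificity. Predictions outside the classified genes will be counted as neither correct nor incorrect.

**Decision and limits.** Selection will weigh sensitivity and specificity together at 70%, since indiscriminate calling also yields high sensitivity. This threshold allows moderate disagreement over starts but has not been shown to be optimal, so we will note whether the ranking changes at 90%. Claims about precise start sites or real internal ORFs would need further evidence, such as initiation-site profiling.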